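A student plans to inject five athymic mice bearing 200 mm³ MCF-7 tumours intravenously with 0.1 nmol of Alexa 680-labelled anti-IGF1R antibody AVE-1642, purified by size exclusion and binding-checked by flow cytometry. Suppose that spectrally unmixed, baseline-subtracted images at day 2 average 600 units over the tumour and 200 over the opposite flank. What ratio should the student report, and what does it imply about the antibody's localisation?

The label is worth considering first, since some hydrophobic near-infrared dyes bind albumin and accumulate in tumours. Alexa 680 is sulfonated and hydrophilic, however, and a few copies are unlikely to steer a 150 kDa antibody. Heavy labelling would more probably speed liver clearance. Size exclusion removes free dye, any remainder should clear well before day 2, and flow cytometry shows that binding survived conjugation. Dye-driven uptake is therefore an unlikely source of the extra 400 units, while unmixing and baseline subtraction deal with autofluorescence.

The antibody itself also does more than bind its receptor. Any IgG circulates for days and can leak into tumours and linger there. That could contribute appreciably to the contrast, so it limits claims about mechanism, although the antibody would still be in the tumour.

The student should report a tumour-to-contralateral-flank fluorescence ratio of 3:1 at day 2, ideally as the mean and spread of the five individual ratios. This indicates preferential localisation of the antibody to the tumour, consistent with IGF1R targeting. Establishing how much is receptor-mediated would require a similarly labelled isotype control or blocking with excess unlabelled antibody.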